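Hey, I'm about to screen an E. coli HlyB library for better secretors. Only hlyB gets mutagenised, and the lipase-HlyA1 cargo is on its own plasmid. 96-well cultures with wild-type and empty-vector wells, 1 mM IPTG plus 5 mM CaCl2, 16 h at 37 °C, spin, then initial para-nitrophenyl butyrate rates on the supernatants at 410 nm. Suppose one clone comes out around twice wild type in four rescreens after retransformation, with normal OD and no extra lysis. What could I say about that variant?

The assay reads activity, so the thing to ask is whether twice the rate could come from the same amount of lipase. That would need each molecule to work about twice as well, and there's little room for that here. You aren't mutating the cargo, so every clone exports the same polypeptide. It passes through the transporter unfolded and folds outside, in the same medium with the same 5 mM calcium. With initial rates in the linear range and the empty-vector background subtracted, activity is a good measure of how much lipase got out.

Retransformation ties the effect to the hlyB plasmid, four rescreens make well-to-well noise very unlikely, and normal OD and lysis mean you aren't just seeing more cells or spilled contents. Sequence it to identify the changes, bearing in mind that they could improve either transport itself or the amount of working HlyB in the membrane.

You can say you have a better secretor, delivering about twice as much active lipase-HlyA1 to the supernatant as wild-type HlyB under these conditions.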